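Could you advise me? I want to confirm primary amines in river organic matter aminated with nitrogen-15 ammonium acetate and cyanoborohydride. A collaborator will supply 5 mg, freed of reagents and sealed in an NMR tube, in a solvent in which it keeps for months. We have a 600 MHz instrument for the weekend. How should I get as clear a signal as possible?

Asking for as much as possible calls for some thought, because a preparation pushed beyond its optimum yields less. The amination itself behaves that way, for unknown reasons. Going from 10 equivalents of ammonium and 2 of hydride per oxygen to 50 and 10 roughly halves the nitrogen-containing mass signal, whereas longer reaction raises conversion and costs carbon.

That reversal needs a product that is still being formed or processed. Yours will be finished, purified and stable, and observing it drives no chemistry.

So accumulate scans in the ordinary way. Tune and shim, choose a proton-detected nitrogen-15 correlation experiment with a normal relaxation delay, and use the whole weekend. Signal-to-noise grows with the square root of the scan count, so four times as many scans should double it.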